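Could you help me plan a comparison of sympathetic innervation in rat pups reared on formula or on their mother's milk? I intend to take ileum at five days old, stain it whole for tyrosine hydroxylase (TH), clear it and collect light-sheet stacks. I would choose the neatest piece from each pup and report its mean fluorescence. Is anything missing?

Add an anatomical check. In neonatal mouse ileum, neat-looking cleared pieces can lack outer wall and myenteric plexus, and incoming axon bundles fluoresce intensely. The evidence is visual, with the effects on intensity unquantified. Rats are untested, so treat their wall as needing inspection too.

Reconstruct every piece's surface in 3D from autofluorescence and look for exposed submucosal plexus. Keep only regions where both plexuses are complete, then trim away incoming bundles, mucosa and gut contents. Compare the feeding groups on summed TH intensity divided by retained wall volume.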